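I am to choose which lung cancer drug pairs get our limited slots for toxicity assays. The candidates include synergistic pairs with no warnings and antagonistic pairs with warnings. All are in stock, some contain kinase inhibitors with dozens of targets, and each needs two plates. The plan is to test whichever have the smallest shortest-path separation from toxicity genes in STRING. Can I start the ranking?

I would be ranking things of very different sizes on one derived number. If size enters that number, it will pass for whatever I think I am measuring. Yeast geneticists meet this when they judge division control by the volume a cell gains before committing to divide. Slow growers gain less in the same time, and so seem to have lost a brake.

My extra ingredient could be the number or centrality of targets, since a pair with many well-connected ones has short routes nearly everywhere. That is only a possible explanation, but the tendency itself is known: synergistic pairs without warnings sit nearer to both disease and toxicity genes. I might fill the slots with them and leave the worrying pairs untested.

So I won't treat nearness as danger. I'll seed a random walk with each pair's pooled targets, using restart probability 0.5 and edges scoring above 400. I'll keep non-seed genes above the elbow of the ranked probabilities and run positive-tailed enrichment against separate disease and toxicity sets. General toxicity and liver injury scores can provisionally guide the slots. Heart and nerve toxicity scores may still run backwards, so I'll allocate those assays on other evidence.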